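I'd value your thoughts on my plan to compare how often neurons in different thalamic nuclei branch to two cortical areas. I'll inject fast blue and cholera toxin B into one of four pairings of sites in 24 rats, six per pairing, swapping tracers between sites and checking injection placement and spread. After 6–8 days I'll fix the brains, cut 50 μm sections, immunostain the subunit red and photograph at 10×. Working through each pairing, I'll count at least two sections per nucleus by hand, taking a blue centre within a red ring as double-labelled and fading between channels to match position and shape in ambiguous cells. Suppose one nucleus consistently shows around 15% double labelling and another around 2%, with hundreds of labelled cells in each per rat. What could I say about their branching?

If this comparison turned out wrong despite good injections and tracer swaps, I would look first at the scoring, which neither control tests. Another observer might call faint red rings differently. But that threshold would apply to both nuclei, and erasing the gap would mean miscalling about one labelled cell in eight in just one of them, rat after rat. With position and shape checked between channels, I would expect disagreement of a few points at most.

Next I would suspect two singly labelled cells superimposed in a 50 μm section at 10×, especially in the more densely labelled nucleus. As a rough estimate, with 200 red cells per square millimetre and centres needing to coincide within 5 μm, about 1.6% of blue cells would have a chance partner, before shape matching rejects some. That could contribute to the 2%, but reaching 15% would take nearly ten times that density.

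Finally, I can only detect a branch that ends within an injection's uptake zone and transports enough tracer. Missed branches will lower both figures, probably appreciably. Still, hundreds of cells labelled, with both tracers represented and the result surviving swaps, make a sevenfold difference in detection unlikely.

I would conclude that neurons in the first nucleus branch to the two injected sites considerably more often than those in the second, where such branching is rarely detected. I would report the percentages for each pairing as shares of labelled neurons that probably underestimate branching between the whole areas. The second nucleus could still branch extensively to other targets.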